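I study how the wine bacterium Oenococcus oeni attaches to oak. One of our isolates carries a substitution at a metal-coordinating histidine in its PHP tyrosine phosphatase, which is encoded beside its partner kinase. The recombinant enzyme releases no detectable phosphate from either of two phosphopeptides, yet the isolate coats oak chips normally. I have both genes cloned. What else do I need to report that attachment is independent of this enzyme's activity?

Blank peptide readings and normal cells can occur together because losing that histidine may spare activity on the kinase itself. Nobody knows how common this is, and a second peptide cannot exclude it.

First, expose the purified, phosphorylated kinase to your enzyme for two hours, with wild-type and buffer comparisons. Measure phosphotyrosine per unit of kinase by western blot. Any clear loss relative to buffer disqualifies your variant as inactive. Next, test a catalytic arginine replacement in motif III likewise. Claim independence only if cells carrying a verified inactive allele still attach and accumulate phosphorylated kinase.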